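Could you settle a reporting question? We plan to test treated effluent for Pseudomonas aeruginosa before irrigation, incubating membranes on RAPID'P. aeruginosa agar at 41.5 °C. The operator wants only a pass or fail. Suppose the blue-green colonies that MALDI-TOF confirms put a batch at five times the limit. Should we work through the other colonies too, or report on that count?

Your count admits colonies by appearance, and a rule drawn from typical cases misses unusual ones. Fly geneticists who screen by PCR band size can likewise discard real mutants whose bands look normal.

You probably will undercount. On this agar, most true effluent colonies are brown-tinged, and purely blue or green ones are mostly other organisms. For a full count, you would include brown and restreak on the same agar, where about a quarter of picks fail but nearly all P. aeruginosa regrow.

An undercount can only mislead your operator, though, by making a failing batch pass. Your confirmed colonies would already exceed the limit, and anything overlooked could only raise the total. Take the second course, and report a fail.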